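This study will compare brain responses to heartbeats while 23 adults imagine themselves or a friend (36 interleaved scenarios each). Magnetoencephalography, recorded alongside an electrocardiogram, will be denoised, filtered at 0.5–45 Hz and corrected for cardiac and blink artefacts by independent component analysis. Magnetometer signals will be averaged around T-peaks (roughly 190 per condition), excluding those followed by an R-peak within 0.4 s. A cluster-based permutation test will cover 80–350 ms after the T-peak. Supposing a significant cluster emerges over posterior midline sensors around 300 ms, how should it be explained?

Magnetometers record the heart's field along with the brain's, and averaging on T-peaks preserves both. Independent component analysis removes most of the cardiac field, though not all, so the question is whether enough could remain at 300 ms, and differ between conditions, to produce the cluster.

The timing makes this unlikely. The cardiac field is strongest during the QRS complex and T wave, and the T wave ends roughly 100 ms after its peak. At an ordinary resting rate, the next R-peak comes roughly 500–600 ms after the T-peak, so 300 ms falls in the electrically quiet interval before the next P wave. The exclusion rule keeps the next QRS complex out of the window, leaving only weak, already attenuated atrial activity on the shortest cycles. Residual cardiac fields also tend to be broad and strongest at the lower edges of the array, unlike a posterior midline cluster. Interleaving makes head position and slow physiological drift common to both conditions, and we will report the recorded ECG and interbeat intervals by condition as routine confirmation.

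We will therefore interpret the cluster as neural, indicating that the heartbeat-evoked response differs between imagining oneself and imagining a friend. Its position would be compatible with posterior medial cortex, such as the precuneus or posterior cingulate, although naming a generator requires source reconstruction. Significance applies to the cluster as a whole, so its latency and extent will be reported as approximate.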